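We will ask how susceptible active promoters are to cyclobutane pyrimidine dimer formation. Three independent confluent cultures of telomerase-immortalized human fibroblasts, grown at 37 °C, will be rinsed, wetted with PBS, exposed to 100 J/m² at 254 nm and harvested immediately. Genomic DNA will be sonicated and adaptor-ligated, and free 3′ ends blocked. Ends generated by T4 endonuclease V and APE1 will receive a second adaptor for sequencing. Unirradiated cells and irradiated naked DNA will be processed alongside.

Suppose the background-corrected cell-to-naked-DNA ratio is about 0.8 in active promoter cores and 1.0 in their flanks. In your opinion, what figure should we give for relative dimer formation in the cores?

If 0.8 turned out to be wrong despite clean controls, I would look first at something that happens only in irradiated cells. Repair fits that description: unirradiated cells have no dimers to remove, and naked DNA has no repair machinery. Active promoters are also accessible and tend to be repaired early, so preferential removal could resemble protection from damage.

How much repair would that take? To explain the whole dip, cores would have to lose about 20% of their dimers relative to the flanks between exposure and lysis. With a typical germicidal lamp, exposure takes seconds to a couple of minutes, and immediate harvesting adds only a few more. Human fibroblasts remove these dimers over hours, even in favored regions, and have no photolyase to reverse them. At 100 J/m² I would roughly expect hundreds of thousands to a million or more lesions per cell, far more than excision repair can handle quickly. My rough estimate of the differential loss is a percent or two at most, which would not move the figure meaningfully.

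I also wonder whether the ratio could reflect sequence or recovery, since promoter cores are GC-rich and may amplify differently. However, the naked DNA has the same sequences and goes through the same library steps, and both samples are sonicated as purified DNA, so those biases should largely cancel. Dimers should be several kilobases apart on average, making fragments with multiple lesions uncommon. Any overall difference in effective dose would scale cores and flanks together, so it could not create a local dip.

I would therefore report relative dimer formation in active promoter cores as about 0.8, or roughly 20% lower than in the flanks after normalization to naked DNA. I would describe this as a regional average of initial damage, since individual protein-bound sites can be more strongly protected or can be hotspots.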